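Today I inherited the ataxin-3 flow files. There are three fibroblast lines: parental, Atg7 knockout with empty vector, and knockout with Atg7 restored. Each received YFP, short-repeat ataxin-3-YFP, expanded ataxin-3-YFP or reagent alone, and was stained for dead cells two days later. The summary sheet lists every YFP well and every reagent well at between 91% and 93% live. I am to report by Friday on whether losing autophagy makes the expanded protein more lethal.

My instinct is to divide by YFP, so I should think about what that assumes. It assumes that YFP costs these cells nothing. A line that cannot clear protein properly may die from overexpressing almost anything, and carrying a vector can change its tolerance. If that were true here, the knockout's numerator and denominator would fall together. It would look deceptively healthy, and I would need the reagent wells as my baseline.

The sheet settles this. YFP over reagent comes to essentially one in all three lines, including the actual empty-vector derivative. The raw reagent values also agree, so the reagent is not singling out a line. I will use YFP, which has the advantage of comparing transfected cells with transfected cells.

I will gate on YFP-positive events and calculate live fraction with ataxin-3 divided by live fraction with YFP, for both repeat lengths in each line and replicate. If autophagy protects against the expansion specifically, the gap between short and expanded should widen in the knockout and narrow when Atg7 returns.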